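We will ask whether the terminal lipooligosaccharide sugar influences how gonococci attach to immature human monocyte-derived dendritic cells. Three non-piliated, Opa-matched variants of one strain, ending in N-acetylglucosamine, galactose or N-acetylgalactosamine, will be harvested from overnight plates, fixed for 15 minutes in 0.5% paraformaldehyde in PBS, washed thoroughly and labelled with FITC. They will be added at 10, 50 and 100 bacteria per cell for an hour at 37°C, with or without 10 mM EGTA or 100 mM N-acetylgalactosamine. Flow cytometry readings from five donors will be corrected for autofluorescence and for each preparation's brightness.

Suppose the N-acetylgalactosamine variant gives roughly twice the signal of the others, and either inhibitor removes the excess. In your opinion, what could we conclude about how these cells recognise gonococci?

We could conclude that terminal N-acetylgalactosamine increases the association of gonococci with these dendritic cells, most probably through a calcium-dependent lectin that recognises this sugar.

The variants share a strain background, lack pili and are matched for Opa, so the main protein adhesins should not explain the difference, and unequal labelling has been corrected for. Loss of the excess in EGTA indicates a need for calcium, while its loss in free N-acetylgalactosamine points to competition for a sugar-binding site. Together these are the behaviour of a C-type lectin.

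Could fixation have created a preference that live bacteria would not show? It would have to alter the terminal sugars or affect one variant's surface differently from the others. Formaldehyde reacts chiefly with free amino groups, mostly on proteins. Galactose has none, and the nitrogen in the other two sugars is acetylated, so 15 minutes in 0.5% fixative should leave all three intact. Any modification of proteins is shared by the variants, and would be very unlikely to produce an excess that is both calcium-dependent and blocked by the very sugar that distinguishes them. Fixation therefore does not change the interpretation.

The obvious candidate receptor is macrophage galactose-type lectin (MGL, CD301), which is expressed on immature monocyte-derived dendritic cells and binds terminal N-acetylgalactosamine. Naming it definitively would take a blocking antibody or knockdown. The signal remaining with inhibitors suggests that all three variants also attach by other routes, and after an hour at 37°C the readings include both bound and ingested bacteria.

These cells can thus distinguish gonococci by the end of their lipooligosaccharide, with recognition of N-acetylgalactosamine roughly doubling association over a shared baseline.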